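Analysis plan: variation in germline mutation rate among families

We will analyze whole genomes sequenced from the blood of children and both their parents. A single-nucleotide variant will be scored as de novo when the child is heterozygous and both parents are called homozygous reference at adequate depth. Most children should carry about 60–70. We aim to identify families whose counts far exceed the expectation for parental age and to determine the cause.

Before attributing any excess to the germline, we will plot that child's calls by genomic position. A deletion dominating a parent's blood can hide transmitted alleles, making hundreds of inherited variants appear new. These pass standard filters because the child really carries them.

Wherever calls concentrate in one region, we will compare each parent's ratio of heterozygous to homozygous genotypes there with that of other samples. If one parent has lost heterozygosity, we will mask the region and recount. Only a remaining, dispersed excess will be investigated as possible hypermutation.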